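Can a quality check be too strict to find the truth? In single-cell genome sequencing, a real deletion should appear in every read from the affected chromosome. Alignment errors make the odd read look normal, however, so insisting on unanimity throws out many real deletions. Analysts do better to forgive one such read and control false calls separately. A test modelled on the ideal case fails the genuine cases that depart from it.

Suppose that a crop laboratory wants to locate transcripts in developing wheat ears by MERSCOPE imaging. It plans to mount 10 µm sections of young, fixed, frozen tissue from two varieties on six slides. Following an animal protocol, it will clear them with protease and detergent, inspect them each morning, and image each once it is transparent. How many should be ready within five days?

Here, too, one all-or-nothing sign decides what gets examined. When good specimens of some kind lack that sign, they are all turned away, and no data arise to expose the mistake. Lingering tissue resembles the stray normal read, a blemish that is taken for proof of failure. Quite possibly no slide will qualify, and the laboratory will blame its preparation. Yet these sections can give good data while still visible. What remains is probably cell wall, which protease and detergent leave behind.

The geneticists can loosen their test, but this one needs replacing. Digest for one day at 47 °C, then hold without enzyme at 37 °C for one to four days. Judge slides by their background glow, which competes with the signal. Check it before and after a 3–8 hour photobleach ahead of hybridization, and again on the run day, bleaching three more hours if it is high. Load when the glow has dropped and DAPI-stained nuclei are distinct.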